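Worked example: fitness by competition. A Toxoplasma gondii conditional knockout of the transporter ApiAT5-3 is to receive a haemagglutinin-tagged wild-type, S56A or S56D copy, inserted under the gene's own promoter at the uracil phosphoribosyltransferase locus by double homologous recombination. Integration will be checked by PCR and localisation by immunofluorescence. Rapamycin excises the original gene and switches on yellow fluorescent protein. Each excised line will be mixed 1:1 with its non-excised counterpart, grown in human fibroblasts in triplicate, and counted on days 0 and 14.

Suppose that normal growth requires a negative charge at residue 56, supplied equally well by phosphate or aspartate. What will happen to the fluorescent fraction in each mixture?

After excision, fluorescent parasites depend entirely on the added copy, while their non-fluorescent competitors retain the original gene. The fluorescent fraction stays level if the added copy supports normal growth and falls if it does not.

Could different amounts of transporter mimic an effect of residue 56? One line would have to make so little that its growth suffered. Here each receives a single copy at the same locus under the native promoter, which removes the usual causes of such variation. A single substitution is unlikely to alter abundance that much, and immunofluorescence would reveal gross loss or mislocalisation. We can therefore predict from charge.

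The wild-type copy can be phosphorylated, so its mixture will remain near 50% fluorescent on day 14. S56D carries the charge permanently, so its mixture will also remain near 50%. Alanine is uncharged and cannot be phosphorylated, so excised S56A parasites will lose ground with each lytic cycle. Their fraction will fall well below 50%, by an amount that reflects the severity of the growth defect.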